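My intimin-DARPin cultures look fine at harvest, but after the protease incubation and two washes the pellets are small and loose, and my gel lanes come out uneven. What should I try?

My best bet is that the cells are lysing during digestion and washing, because heavy intimin expression can weaken the outer membrane even when growth looks normal. I'd work through these causes in order:

1. Expression is too high. Cut the inducer five- to tenfold and induce for 2 to 3 hours at 25 to 30°C.
2. The treatment is too harsh. Use PBS with 5 mM MgCl2, avoid Tris and EDTA, and try 10, 50 and 200 µg/mL protease for 15 minutes, or digest on ice for 60 minutes.
3. Intact cells are being lost in the washes. Spin at 4,000 to 5,000 g for 5 minutes, pipette off the supernatant, resuspend gently and wash only once.
4. Digestion continues in the sample buffer. For trypsin or proteinase K, stop with 2 mM fresh PMSF on ice, then add hot sample buffer and boil immediately.

To tell these apart, process induced and uninduced cells with and without protease, checking OD600 at each step and saving the supernatants. Losses only in induced cells implicate expression, while losses in both protease tubes implicate digestion. Stringy pellets indicate lysis, whereas cloudy supernatants that clear on respinning indicate poor pelleting.

Load by the final OD rather than the harvest OD. Blot the same samples for a soluble periplasmic protein such as SurA, since OmpA can survive in leaky cells while internal fusion is digested. Count only fusion loss that clearly exceeds SurA loss as evidence of display, and confirm by staining intact cells with a tag antibody or the DARPin's labelled target. If lysis persists, the digest can't establish surface exposure, so use staining instead.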